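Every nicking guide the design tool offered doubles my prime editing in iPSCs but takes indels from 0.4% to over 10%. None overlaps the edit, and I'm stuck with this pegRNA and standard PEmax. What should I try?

I'd check by hand for a PE3b guide at both NGG and NAG PAMs, since the tool may have searched only NGG. Your 0.4% baseline says the pegRNA is clean, and the jump almost certainly comes from having both strands nicked at once. A PE3b guide nicks mainly after editing, so indels usually stay low. Standard PEmax recognizes NAG weakly, but that can suffice for this nick. Search the edited sequence for an opposite-strand NGG or NAG that the edit creates, or that places the edit within the protospacer, ideally the ten bases nearest the PAM.

Also try dropping the nicking guide and recovering the efficiency by transiently inhibiting mismatch repair. Co-deliver MLH1dn as a separate plasmid or mRNA, starting at about half the editor's mass. This leaves PEmax and your pegRNA unchanged and often gives twofold or more in iPSCs for substitutions and small indels, though less for long edits.

In one experiment, compare pegRNA alone, pegRNA with each PE3b candidate, pegRNA with MLH1dn, and MLH1dn plus your best current nicking guide at a quarter and a tenth of its usual amount. Sequence amplicons at days three to five and judge by the ratio of correct edits to indels. A NAG guide may be inactive, which also looks clean, so require more editing than with the pegRNA alone.

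If that falls short, sort for transfected cells or repeat the nick-free delivery after recovery, which is gentler with mRNA. For a clonal line, simply picking twice as many colonies without the nick may be quickest.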